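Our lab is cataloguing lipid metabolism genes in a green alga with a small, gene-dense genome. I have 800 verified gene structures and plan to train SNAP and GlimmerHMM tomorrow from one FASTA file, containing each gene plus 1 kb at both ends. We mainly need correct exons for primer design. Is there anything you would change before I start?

Yes, tune the flank length separately for each program, because it can count as much as gene number. Kilobase flanks may cost SNAP up to about ten points in exon accuracy, yet leave GlimmerHMM unharmed.

Train both on the same genes padded by 250, 500 and 1,000 bases per side. Compare exact exon matches within genes withheld for tuning, and give each program its best export. The evidence is thin, so that check is worthwhile. If time rules it out, start SNAP at 250 for a genome this compact.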